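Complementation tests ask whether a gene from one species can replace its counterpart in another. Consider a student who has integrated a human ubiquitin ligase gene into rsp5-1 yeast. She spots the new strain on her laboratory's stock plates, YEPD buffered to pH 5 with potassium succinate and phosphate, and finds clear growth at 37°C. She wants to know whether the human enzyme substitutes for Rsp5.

The natural first move is to score growth as complementation. However, rsp5-1 alone grows at 37°C on pH 5 YEPD, as does glc7-12. On this medium, commonly used for V-ATPase mutants, the expected defect appears when a vma deletion is also present.

Spot the wild type, the empty-vector mutant and the test strain on buffered and unbuffered YEPD at 25°C and 37°C. Score complementation only where the empty-vector mutant fails and the wild type grows, normally on unbuffered plates at 37°C. Evidence for this suppression is qualitative, so let those controls decide.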